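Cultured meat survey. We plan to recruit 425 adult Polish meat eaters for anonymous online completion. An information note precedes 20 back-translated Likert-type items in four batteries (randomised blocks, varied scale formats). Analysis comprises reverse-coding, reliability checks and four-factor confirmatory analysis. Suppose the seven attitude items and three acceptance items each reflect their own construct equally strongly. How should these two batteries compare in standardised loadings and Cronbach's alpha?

A standardised loading describes how closely one item tracks its factor, and adding more items does not raise it. Cronbach's alpha describes the summed score, so it rises with both the average correlation between items and their number. For illustration, loadings of 0.70 imply inter-item correlations of 0.49, giving an alpha of about 0.87 for seven items and 0.74 for three.

Neighbouring items may attract similar answers simply because they sit together in one format. Randomised blocks and varied formats limit carry-over between batteries, though some could remain within each. To upset the comparison, it would have to inflate one battery much more than the other. Even an extra 0.05 of correlation between every adjacent pair would lift average loadings only to roughly 0.71 and 0.72, a gap smaller than the sampling error with 425 respondents.

The two batteries should therefore show similar standardised loadings, while attitude has the clearly higher alpha. The lower alpha for acceptance follows from its shorter length, with its individual items performing just as well.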